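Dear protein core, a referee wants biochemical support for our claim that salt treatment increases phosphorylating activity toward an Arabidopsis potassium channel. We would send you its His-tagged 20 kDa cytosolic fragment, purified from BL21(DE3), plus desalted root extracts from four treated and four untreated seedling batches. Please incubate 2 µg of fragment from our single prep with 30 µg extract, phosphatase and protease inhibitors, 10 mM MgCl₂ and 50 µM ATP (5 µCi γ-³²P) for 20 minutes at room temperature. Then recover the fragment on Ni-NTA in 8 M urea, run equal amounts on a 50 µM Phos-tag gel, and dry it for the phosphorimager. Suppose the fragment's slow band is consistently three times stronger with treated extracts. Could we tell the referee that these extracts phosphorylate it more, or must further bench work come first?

The first concern is whether a stronger slow band could mean something other than added phosphate. On a stained gel or immunoblot it might, but the phosphorimager detects only ³²P transferred during the incubation. Any phosphate acquired in E. coli is invisible, and any contaminating bacterial kinase is shared by all reactions because they use one preparation. Labelled root proteins are an unlikely explanation, since Ni-NTA recovery in 8 M urea strips away binding partners, and equal loading of the fragment accounts for differences in recovery.

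The ATP concentration deserves thought. A low concentration gives high specific activity but is vulnerable to dilution by endogenous nucleotide and to consumption by ATPases, whereas a high one resists both at the cost of signal. Desalting removes the endogenous pool, along with carried-over salt. Some consumption at 50 µM remains possible, so the result should not be presented as an initial rate. It would still show how much phosphate each extract puts on the fragment under identical starting conditions.

Incubation time and extract amount pose a similar choice. Too little gives no signal, while too much drives both groups towards full occupancy and lets degradation compete. Saturation would tend to shrink a difference, so it cannot readily explain a consistent threefold one. Phosphatase and protease inhibitors limit the competing reactions, and four batches per group provide biological replication.

Phos-tag could split the labelled fragment into several forms, so that one band gains at the expense of another. However, a slower form generally reflects additional or different phosphorylation, nothing described suggests a compensating loss, and the same image displays every labelled form. Identifying the kinase, mapping the site or demonstrating phosphorylation in living roots would matter only for a larger claim than the one proposed.

The result would therefore support the statement with high confidence, and no further bench work need come first. The referee can be told that extracts from salt-treated roots phosphorylate the channel's cytosolic fragment more in vitro, with the fold change quoted from all labelled fragment bands in each lane.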